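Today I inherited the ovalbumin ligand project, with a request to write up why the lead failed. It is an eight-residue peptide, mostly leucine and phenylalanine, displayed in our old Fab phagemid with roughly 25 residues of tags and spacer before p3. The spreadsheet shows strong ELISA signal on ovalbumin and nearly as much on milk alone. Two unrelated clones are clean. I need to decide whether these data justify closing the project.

I can't call this a failure yet. Those clones only clear the vector itself. This greasy peptide might stick to blocked wells specifically when attached to that long linker, and more blocking wouldn't settle that.

I'll replace the whole tagged stretch with three alanines, then run virion-matched dilutions of both constructs on ovalbumin and milk, with peptide-free versions of each. If only the milk signal collapses, I'll keep the lead and the short vector. If it stays, I'll examine plastic and blocker binding. Precedent is thin, so my report waits for that plate.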